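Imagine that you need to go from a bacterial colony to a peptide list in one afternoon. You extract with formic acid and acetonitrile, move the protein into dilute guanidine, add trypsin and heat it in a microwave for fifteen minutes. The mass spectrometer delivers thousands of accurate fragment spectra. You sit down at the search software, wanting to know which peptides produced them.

Remember that the software can only find sequences you let it consider. Its default of two missed cleavages assumes that trypsin nearly finished. In this tube, long, partly cut chains may outnumber everything else, and none with three skipped sites will appear in your results to warn you.

So ask the precursors. For every one fragmented, identified or otherwise, subtract 1.0073 from m/z and multiply by the charge. A crowd of masses above 3,000 daltons is your warning.

Then allow five missed cleavages, about 6,000 daltons, and lengths and charges to suit. You can expect around two and a half times as many peptides at the same 1% false discovery rate. Stop at three, and you leave roughly a third behind.

Those are rules of thumb from slender evidence, so test them. Step the limit from two to five with everything else unchanged, continuing if the curve still climbs, and take the first value near its plateau. Check the newcomers for uncut sites, correct charges and scores well above decoys. If you gained a lot, digest better next time.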